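Three peaks from a genus-specific PCR look like three species of that genus. In Arctic water, however, primers for the diatom Pseudo-nitzschia also amplify a diatom of another genus, giving a product of plausible size. One of the three "species" may be an outsider.

Embryologists likewise identify ovarian granulosa cells by the presence of Foxl2 and absence of Sox9. During sex reversal in mice, an enlarged population of supporting-like cells also qualifies. Both tests, taken into new territory, merge two kinds of thing under one name.

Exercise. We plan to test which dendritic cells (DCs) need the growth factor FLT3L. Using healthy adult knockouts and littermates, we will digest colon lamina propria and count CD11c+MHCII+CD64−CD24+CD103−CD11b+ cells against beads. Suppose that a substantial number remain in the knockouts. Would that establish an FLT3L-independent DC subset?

Solution. The gate corresponds to the primers or the stain, and the outsider is a colonic macrophage lacking CD64, F4/80, CD88 and CX3CR1. It is largely spared by FLT3L deficiency, so the gate understates DC loss, and the survivors could be misreported as a new kind of DC.

In normal colon, around 30% of this gate is CD14+, a mixture of CD26− macrophages and CD26+ DCs. Excluding CD64 misses the former, and excluding CD14 removes the latter from your test. Stain CD14 and CD26 together and count all three populations in each mouse. Expect CD26+ DCs to fall by half or more while CD14+CD26− cells mostly persist. Only CD26+ survivors are candidates for FLT3L-independent DCs.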